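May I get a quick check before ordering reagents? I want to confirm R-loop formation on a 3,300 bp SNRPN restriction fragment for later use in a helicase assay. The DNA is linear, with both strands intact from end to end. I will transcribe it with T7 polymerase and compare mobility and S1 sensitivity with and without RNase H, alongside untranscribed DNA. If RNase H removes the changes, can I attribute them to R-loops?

Yes, you can. That reasoning needs extra care when the nontemplate strand is nicked before transcription, because structures can then survive RNA removal, and RNase H added with S1 can increase cutting. Your strands are unbroken. The displaced strand stays anchored on both sides of the hybrid and reanneals once the RNA is digested, leaving little for S1 to attack.

Keep the S1 dose equal across the digests, and check that the RNase H sample resembles your untranscribed DNA. Order the reagents and run the experiment as planned, with RNase H as your negative control.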